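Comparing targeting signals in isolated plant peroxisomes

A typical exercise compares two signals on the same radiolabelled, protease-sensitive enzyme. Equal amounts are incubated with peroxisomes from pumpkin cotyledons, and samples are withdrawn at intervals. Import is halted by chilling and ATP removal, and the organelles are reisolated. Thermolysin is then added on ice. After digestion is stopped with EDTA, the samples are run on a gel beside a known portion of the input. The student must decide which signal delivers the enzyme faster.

Quantify the protected full-length band and compare how quickly it accumulates. Divide each background-corrected signal by the input signal, allowing for the portion loaded and for organelle recovery. Plot this fraction against incubation time and fit the early, linear region. The steeper slope identifies the faster signal.

Intact protein is an unreliable measure when protease is present while import is running. Peroxisomes can take up folded cargo with bound partners, so a protease may be carried inside and destroy molecules that were successfully imported. Such experiments call for imaging the location of a cleavable fluorescent reporter. In this exercise, however, thermolysin first meets the cargo after transport has stopped. Nothing is moving that could carry it in, and protection is a sound measure of uptake.

The customary controls are sufficient. A protein without a signal should be digested completely, and a sample kept on ice throughout should show little protection. Adding detergent along with the thermolysin should abolish the band, confirming that it survived because a membrane enclosed it.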